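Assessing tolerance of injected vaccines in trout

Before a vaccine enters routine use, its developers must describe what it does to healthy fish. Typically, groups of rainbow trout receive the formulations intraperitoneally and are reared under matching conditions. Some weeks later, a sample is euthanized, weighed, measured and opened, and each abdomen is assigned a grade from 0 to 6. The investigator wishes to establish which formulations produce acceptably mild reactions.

These grades arise from an examiner parting the organs and judging how firmly and widely they adhere. The scale, named after Speilberg, was devised in salmon, and pigmentation contributes only at grades 5–6. In trout, pigment also develops where nothing adheres, and it can be common a few weeks after a simple bacterin. A visibly affected fish may therefore score zero.

A sound design includes uninjected and buffer-injected controls, since injection itself can produce pigment. Adjuvant studies also require antigen alone and an oil-adjuvanted reference. Sample twice, for instance after three and ten weeks at 15 °C, because some reactions subside while others emerge.

At necropsy, note abdominal distension first. Make a ventral incision that spares the injection site, and enter free fluid and vaccine residue as distinct observations. Then take the essential step: in addition to the Speilberg grade, rate pigmentation and adhesions independently as absent (0), single (1), moderate (2) or extensive (3). Pigment is usually found in the fat underlying the injection site.

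None of these ratings captures fluid or microscopic damage. Fluid may even improve the condition factor, calculated as 100 times weight in grams divided by the cube of fork length in centimeters. Regardless of gross appearance, preserve the injection site and its fat, anterior kidney, spleen, liver and heart. Examine hematoxylin and eosin sections for inflammation and necrosis, and martius scarlet blue sections for red-stained fibrin, which suggests thrombosis when intravascular. Unvaccinated trout also show fibrin, melanomacrophages, Mott cells and liver vacuolation, so compare timing, location and frequency with concurrent controls.

Apply Kruskal–Wallis and Dunn's tests to each score within each sampling, and tabulate every finding as affected/examined.

The supporting evidence is slight. Vaccine-induced thrombosis is unproven, the welfare significance of small spots is unmeasured, and other species may differ. Blinded scoring in a pilot helps establish local frequencies.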